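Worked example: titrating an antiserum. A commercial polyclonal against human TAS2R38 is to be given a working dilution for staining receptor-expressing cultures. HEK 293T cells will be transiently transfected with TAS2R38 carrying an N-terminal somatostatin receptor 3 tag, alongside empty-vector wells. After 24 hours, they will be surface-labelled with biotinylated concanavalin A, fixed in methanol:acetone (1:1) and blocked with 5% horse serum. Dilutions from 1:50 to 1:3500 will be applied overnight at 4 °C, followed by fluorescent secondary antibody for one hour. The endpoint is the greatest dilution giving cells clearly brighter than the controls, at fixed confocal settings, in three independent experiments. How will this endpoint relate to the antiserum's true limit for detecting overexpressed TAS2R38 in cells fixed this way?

I first need to know that there will be antigen to detect. If transfection or expression failed, a good antiserum would look useless. But HEK 293T cells transfect readily, 24 hours is a normal expression time, and the somatostatin receptor 3 tag is an established way to help bitter receptors reach the surface. Methanol:acetone also permeabilizes the cells, so receptor retained inside remains accessible. Because the endpoint depends on finding clearly bright cells, even a modest transfected fraction would suffice. Expression would have to be poor in nearly every cell, across three experiments, to mislead me, and that is unlikely. I would investigate it only if even 1:50 showed nothing.

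Then I wonder about concanavalin A, which binds glycans and could capture antibodies or cover an epitope near a glycosylation site. To shift the endpoint, it would need to create background rivalling the overexpression signal or hide most of the antigen. Horse serum supplies a large excess of glycoproteins to occupy any lectin sites that survive fixation, and the empty-vector wells reveal whatever background remains. The lectin is also applied to intact cells, so it cannot mask the intracellular receptor pool. I expect any effect to be small beside the dilution steps.

Solvent fixation could alter some epitopes, but the question concerns cells fixed in exactly this way, so that is part of the limit being measured.

I therefore expect the endpoint to be a fair estimate of the antiserum's practical detection limit with this secondary antibody and these confocal settings. The limit will lie between the last positive dilution and the next one tested, and if 1:3500 is still clearly positive, I can say only that the titre is at least that high. For routine staining, I would use the antiserum roughly two- to fourfold more concentrated than the endpoint, provided the controls stay dark.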